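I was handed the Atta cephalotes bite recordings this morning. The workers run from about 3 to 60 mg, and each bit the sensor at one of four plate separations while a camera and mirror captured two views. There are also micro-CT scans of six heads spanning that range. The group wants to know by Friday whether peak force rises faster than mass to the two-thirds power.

I'll start with geometry: divide by the cosine between bite and sensor axes, multiply by the contact-to-tip out-lever ratio, and remove variation in sensor leverage.

My next instinct is to compensate the small workers for stretching so wide. But wide relative to what? If their optimum is wider too, the big workers could be the disadvantaged ones, and a single curve would drag the exponent away from the truth.

So I need six optima. For each scan I'll model force from fibre length, pennation and leverage as the mandible rotates, using leaf-cutter values of 1.16 MPa for peak stress and 5.34 for force-length shape. I'll fit the angle of optimal fibre length to workers within about 25% of that mass, aiming for eight or more, then regress the angles on mass.

That gives each bite a fraction f of its size's peak. Dividing by f changes the exponent by minus the slope of log f on log mass.

Precedent is limited to one species, so I won't presume the sign. I'll also rerun without the thin classes before comparing my confidence interval with two-thirds.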